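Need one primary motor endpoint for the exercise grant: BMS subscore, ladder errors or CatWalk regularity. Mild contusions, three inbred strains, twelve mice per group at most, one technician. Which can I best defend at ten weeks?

I would choose ladder errors, expressed as the percentage of hindlimb steps that slip or miss at ten weeks. Mildly contused mice often recover good overground walking by then, while the ladder still exposes poor paw placement. It also needs little equipment, and one technician can score coded videos blind.

Use a horizontal ladder with irregular rung spacing, a mirror underneath and the home cage at the end. Train for three sessions, record a baseline, then test at two, six and ten weeks, filming five crossings at 60 frames per second or more. Change the rung pattern between sessions to limit learning, keeping it identical across mice. Decide beforehand how to score animals that cannot cross.

Twelve per group gives 80% power for a difference of about 1.2 standard deviations at a two-sided 5% level, or about 1.4 after correcting for three strain comparisons. That is a large exercise effect. If each strain has its own exercise and control groups, make the primary comparison exercise versus control across strains, adjusting for strain and baseline. With 36 per arm you can detect about 0.7 standard deviations before losses. Call differences in response between strains exploratory.

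Keep the BMS subscore as a secondary outcome, because it can approach its ceiling after mild injury. It becomes the better primary if pilot animals plateau well below that ceiling and one strain refuses the ladder. CatWalk regularity is the hardest to defend, since it often returns to near normal in some strains, while in A/J it can be low enough before injury to mask a deficit. I would choose it only for a hypothesis specifically about interlimb coordination. If you keep gait as a secondary outcome, pilot readouts by strain, starting with girdle support (time on only the forepaws or only the hindpaws) for any A/J.

Before submitting, try a few uninjured mice of each strain on the ladder to show that they cross with low error rates. Avoid runged wheels for the exercise if you can, or reviewers may argue that you trained the test.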